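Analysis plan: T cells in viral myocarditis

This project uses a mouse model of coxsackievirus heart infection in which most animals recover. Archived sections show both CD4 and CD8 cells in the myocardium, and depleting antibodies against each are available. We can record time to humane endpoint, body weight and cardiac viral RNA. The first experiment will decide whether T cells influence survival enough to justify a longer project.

Mice lacking both subsets can outlive mice lacking either, because a partial T cell response can be harmful. Combined depletion alone could therefore mislead us. We will run isotype, anti-CD4, anti-CD8 and combined groups concurrently, powered for single depletions, and test each against control by log-rank at 0.05/3. We will dismiss T cells only if confidence intervals for every depletion exclude meaningful changes in survival, weight recovery and survivors' cardiac virus at three weeks. Since the reversal appears absent from several models, we will check for it through corrected comparisons of combined with single depletions.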